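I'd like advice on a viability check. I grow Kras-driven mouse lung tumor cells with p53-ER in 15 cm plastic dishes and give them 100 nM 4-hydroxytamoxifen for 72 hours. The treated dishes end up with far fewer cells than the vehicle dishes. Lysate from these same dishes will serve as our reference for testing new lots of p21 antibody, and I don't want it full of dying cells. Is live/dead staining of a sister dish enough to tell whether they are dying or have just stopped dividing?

Yes, sister dishes are the right place to look. Culture format becomes a concern when a death measurement has to describe a tumor, since p53 can trigger apoptosis in 3D Matrigel and in mice while only arresting the same cells on plastic. That pattern varies between labs, so you would test both formats before making such a claim. Your lysate comes from plastic dishes, however, and their condition is exactly what you need to know.

Seed the sister dishes at your harvest density, and treat them with drug or vehicle on the same schedule. At 72 hours, add calcein AM and ethidium homodimer without washing away loose cells. Count several fields and calculate dead / (live + dead). Look for floating cells at each medium change too, so that earlier losses aren't missed. Blot a little lysate for cleaved caspase-3, and give a spare pair of dishes an EdU pulse.

If EdU labeling falls while both death readouts stay near vehicle levels, harvest as planned.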